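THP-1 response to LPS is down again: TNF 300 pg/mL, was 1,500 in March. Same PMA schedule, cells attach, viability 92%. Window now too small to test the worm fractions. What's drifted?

Most likely the cells have drifted. THP-1 cells lose LPS responsiveness with prolonged passage or overgrowth while still attaching and looking healthy. Thaw an early vial, allow about two weeks' recovery, keep it between 0.2 and 0.8 million cells per mL, and replace it every six to eight weeks. Test the current culture for mycoplasma now, since that can also alter responses without affecting viability.

Next is the LPS, which sticks to plastic and loses activity when stored dilute or repeatedly thawed. Make a fresh 1 mg/mL stock, vortex thoroughly and freeze single-use aliquots in low-binding tubes. Check that the strain and grade match March's, because ultrapure LPS often gives less TNF than standard preparations.

After that, consider serum and PMA. A new serum lot can change the response, so go back to the old one or batch test replacements. Degraded PMA may still produce attachment with incomplete differentiation, so use a fresh aliquot protected from light. A reasonable starting schedule is 25 nM for 48 hours, followed by at least 24 hours' rest.

First, rerun a frozen March supernatant if you have one. If it also reads fivefold low, suspect the ELISA standard before the biology. Then compare current and newly thawed cells on one plate, each with old and fresh LPS at 0, 1, 10 and 100 ng/mL, harvesting at your March time point. Include Pam3CSK4 at 100 ng/mL. Rescue by new cells or fresh LPS gives you the answer. A strong Pam3CSK4 response with both LPS stocks weak points to CD14, TLR4 or serum, while weak responses throughout point to differentiation.

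If the window stays small, prime overnight with 20 ng/mL interferon gamma, accepting that this changes the phenotype, or move to monocyte-derived macrophages. Save the worm fractions until the response is back, then test them at a roughly half-maximal LPS dose, where suppression is easiest to see, with fraction-only wells to reveal endotoxin.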